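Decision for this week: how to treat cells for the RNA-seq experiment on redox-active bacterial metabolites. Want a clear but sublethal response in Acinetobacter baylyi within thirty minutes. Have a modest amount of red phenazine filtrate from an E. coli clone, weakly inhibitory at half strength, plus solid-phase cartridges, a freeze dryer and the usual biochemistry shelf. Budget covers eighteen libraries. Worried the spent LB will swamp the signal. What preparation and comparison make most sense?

Desalt the filtrate on your cartridges and compare it with identically processed filtrate from the empty-vector strain. Freeze-drying alone would concentrate the spent LB too.

Try a small portion on conditioned C18 first, washing with water and eluting stepwise with 20, 50 and 100% methanol. Keep the flow-through, since red phenazines can be very polar, and switch to a polymeric sorbent if the color runs through. Evaporate the methanol, freeze-dry, and redissolve at ten times the original concentration. Make one pooled batch and freeze dark, single-use aliquots.

If the clone makes 5-methylphenazine-1-carboxylic acid (5MPCA), reducing the preparation with 5 mM dithiothreitol (DTT) just before use can increase its activity, so you need less. This does not hold everywhere, so pilot with and without it, and test DTT alone. It alters transcription itself, so use it only for a clear gain, and then match it in every treatment.

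Pilot 0.25, 0.5, 1 and 2 times the original strength on well-aerated cells at an OD600 near 0.3. Choose a dose that slows growth by about 20% without lowering viable counts at thirty minutes. Then split independent cultures across these treatments:

- Use five libraries for the red extract.
- Use five for the matched control extract, your main comparison.
- Use four for vehicle alone, to reveal the residual medium response.
- Use four for pyocyanin or phenazine methosulfate at similar inhibition, as a redox reference.

Harvest straight into RNA stabilizer or cold phenol-ethanol stop solution.

If cleanup loses the activity, use pH-matched crude filtrates at quarter to half strength in fresh LB. Either way, attribute the response to the preparation, because the red material may be a mixture of phenazine derivatives.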